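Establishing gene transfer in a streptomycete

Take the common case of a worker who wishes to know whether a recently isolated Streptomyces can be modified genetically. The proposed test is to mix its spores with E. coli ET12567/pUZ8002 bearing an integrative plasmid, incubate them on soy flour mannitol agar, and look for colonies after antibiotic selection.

A single pairing can miss a receptive strain. With plasmid pSC001, Streptomyces sp. MC1 yields no clones on soy flour mannitol agar despite growing there. It yields them on casein starch agar, where donor S17-1 is typically 10 to 30 times more productive than ET12567/pUZ8002. Neither ranking is a general rule.

Therefore, plate equal portions of one spore batch with each donor on each agar. Verify colonies by PCR across both plasmid–chromosome junctions. Retain the conventional pairing when its yield suffices, and otherwise choose the highest-yielding one.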